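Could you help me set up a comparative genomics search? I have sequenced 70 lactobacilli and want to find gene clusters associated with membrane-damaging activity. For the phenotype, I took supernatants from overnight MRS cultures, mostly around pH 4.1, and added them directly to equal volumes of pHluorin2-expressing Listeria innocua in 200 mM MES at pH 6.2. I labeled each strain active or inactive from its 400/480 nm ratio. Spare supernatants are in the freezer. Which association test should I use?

Rebuild your labels before choosing a test. Acidic, lactate-rich broth can wipe out both pHluorin2 excitation peaks even in that buffer, so either group may contain misclassified strains.

Bring the spare supernatants to pH 6.2 with NaOH and repeat the exposure for 30 minutes. Excite at 400, 440 and 480 nm, collecting at 520 nm. Assign a label, including "inactive", only when the 440 reading falls below the average of the others. Otherwise, check pH and retest. How often spectra collapse is unknown, so compare some raw aliquots too. Then run your association.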